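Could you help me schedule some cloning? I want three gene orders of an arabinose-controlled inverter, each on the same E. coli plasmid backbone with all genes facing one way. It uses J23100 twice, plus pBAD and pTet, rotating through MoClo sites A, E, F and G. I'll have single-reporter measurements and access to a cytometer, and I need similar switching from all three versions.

Schedule a spacer screen before assembly. Rotating the units changes the four-base scar preceding each promoter, which can move J23100 or pBAD output more than tenfold. The mechanism is unsettled, but you can fix the problem without it.

1. Define each target from a working reporter, such as its brightness or a tenfold induction ratio.
2. Choose a screening scar. The weakest, E for J23100 and F for pBAD, is workable, though not shown to be better.
3. Add 36 random bases between scar and promoter by inverse PCR and blunt ligation. Each of the two phosphorylated primers carries 18 degenerate bases at its 5' end.
4. Run about two 96-well plates per promoter through the cytometer. Read pBAD and pTet with their regulators, both induced and uninduced.
5. Retest and sequence matches, keeping each spacer attached to its promoter. Give the two J23100 copies different spacers to avoid encouraging recombination.

Include pTet, because its insulation also helps the circuit. Expect induction ratios typically within twofold of their average, and measure all three finished plasmids before using them.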